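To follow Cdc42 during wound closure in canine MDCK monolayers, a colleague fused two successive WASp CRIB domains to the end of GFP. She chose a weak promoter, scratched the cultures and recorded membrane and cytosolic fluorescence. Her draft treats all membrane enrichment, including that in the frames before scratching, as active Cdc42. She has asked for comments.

Rebuild the probe with GFP between the domains, or with one CRIB on dimericTomato. Directly repeated WASp CRIBs can accumulate at the membrane without stimulation, even when weakly expressed, so her starting signal may not represent activity. Both replacements partly prevent this and relocate better than one domain alone. Support for the concern is qualitative, from one construct in HeLa cells, so she should compare each design with free fluorescent protein in unwounded MDCK cultures. She should discard strongly outlined designs, then select the largest background-corrected cytosolic drop on activation, 100 × (1 − after/before).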